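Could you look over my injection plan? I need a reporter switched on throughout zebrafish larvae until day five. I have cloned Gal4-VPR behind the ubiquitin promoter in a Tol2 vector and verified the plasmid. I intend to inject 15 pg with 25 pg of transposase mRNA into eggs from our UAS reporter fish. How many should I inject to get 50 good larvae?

Change the driver first, because that mix will probably kill nearly every embryo, however many you inject. Expressed ubiquitously through Tol2, Gal4's DNA-binding domain is far more toxic than QF's, even with the same VPR attached. Use QF-VPR, which most embryos tolerate at this dose, with a QUAS reporter. Thresholds need measuring locally, so pilot 1, 3, 7.5 and 15 pg with transposase. Divide 50 by the fraction of injected embryos that are healthy and fluorescent on day five, then add a margin. If Gal4 is essential, test an inducible promoter.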